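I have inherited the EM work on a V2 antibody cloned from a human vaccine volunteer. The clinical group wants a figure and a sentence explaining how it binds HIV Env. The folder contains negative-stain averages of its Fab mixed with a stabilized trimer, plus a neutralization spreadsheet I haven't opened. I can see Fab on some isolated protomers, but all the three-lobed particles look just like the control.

A rushed caption would say that the antibody dismantles Env, which these pictures don't demonstrate. It could be picking up protomers that were already loose because its site is obstructed in closed trimers. An occluded-open trimer, spread outward but still in one piece, might accommodate it.

I should open that spreadsheet and look for N156. Greater potency without that glycan would be my cue to request soluble N156Q protein, with N160 and all other stabilizing features preserved. Loosening the apex feels backward when I'm looking at fragments, but it could be what makes whole complexes visible.

I can't assume our PGT145 purification will carry over, since some changes at N156 weaken that interaction and increase non-native particles. I'll assay binding first and, if it's poor, consider 2G12 and size exclusion, assuming 2G12 binds. A Fab-free grid must show intact trimers before I mix anything.

I'm extrapolating from a few low-resolution macaque structures where strain was also a variable. I'll therefore image the matched parent with Fab before crediting the glycan.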